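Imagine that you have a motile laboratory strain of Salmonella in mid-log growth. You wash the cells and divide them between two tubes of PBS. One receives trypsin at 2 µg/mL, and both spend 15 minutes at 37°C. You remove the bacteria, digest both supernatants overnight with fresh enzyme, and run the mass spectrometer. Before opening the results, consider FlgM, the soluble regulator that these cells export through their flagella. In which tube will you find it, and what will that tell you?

Expect FlgM beside flagellin in the treated tube, and little or none in the other. Many of you will have answered "both," reasoning that cells secrete regardless of what we add. But washing removed the accumulated protein, and a short stay in PBS may supply too little to detect.

Why should trypsin matter? Damaged flagella might export more, the enzyme might release cell-associated protein, or fragments might survive cell removal better. We do not know which. Incomplete digestion is unlikely, because both supernatants had the overnight treatment.

Now you can see the danger. Simple subtraction would put a soluble protein on your surface map. So classify first, into anchored, secreted and cytoplasmic proteins, and compare second. Report trypsin-only FlgM as showing protease-dependent recovery. Then check whether it follows elongation factor Tu and ribosomal proteins, to assess lysis.

The evidence is limited and strains vary, so follow release by immunoblotting pellets and supernatants if it matters. An empty control does not prove zero secretion, and the difference gives you neither a fold change nor evidence of new synthesis.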